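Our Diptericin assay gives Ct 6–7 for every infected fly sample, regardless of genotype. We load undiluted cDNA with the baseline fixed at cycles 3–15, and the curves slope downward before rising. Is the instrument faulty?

The instrument is almost certainly fine. You most likely have too much template and a baseline window that includes real amplification. Diptericin is very strongly induced, so its signal can rise well before cycle 15. The software then subtracts a rising baseline, which tilts the curves downward and gives false, similar Cts.

- Open the raw, uncorrected fluorescence. A flat start followed by a rise before cycle 15 confirms the problem.
- Reanalyse with automatic baselining, or end the window about two cycles before the earliest rise. This may rescue existing runs if enough flat cycles remain.
- Run a tenfold dilution series of one infected sample. Choose a dilution where steps are about 3.3 cycles apart and Diptericin comes up at roughly 15 to 25. I'd expect around 1:100, possibly more.
- Rerun all samples at that dilution, checking that your reference gene and uninfected samples remain measurable. If the reference needs less dilution, keep each gene's dilution consistent across samples.

Include no-template and no-RT controls, and check for a single melt peak. If the blank also comes up early, or uninfected flies look just as high, suspect amplicon or plasmid contamination and replace the water, primers and mix.

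Hold off on concluding that the genotypes are alike, because this artefact could be hiding real differences.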